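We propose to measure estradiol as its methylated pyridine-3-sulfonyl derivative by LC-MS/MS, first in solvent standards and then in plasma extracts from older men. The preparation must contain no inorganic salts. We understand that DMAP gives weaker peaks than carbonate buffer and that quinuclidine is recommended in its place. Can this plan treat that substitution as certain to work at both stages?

The substitution is established for the standards, but it needs confirming in plasma. With estradiol standards, quinuclidine in acetonitrile gives about the carbonate signal, whereas DMAP alone loses more than half with our reagent and about a third with dansyl chloride. Quinuclidine also works in serum extracts with dansyl chloride, but that does not guarantee our reagent's performance in extracts.

Dried standards will receive 20 µL each of sulfonyl chloride (2 mg/mL) and quinuclidine (1 mg/mL), both in acetonitrile. After 15 minutes at 60 °C, they will be evaporated and methylated as usual.

For the second stage, equal aliquots of pooled, spiked plasma extract will be derivatized with quinuclidine and with carbonate. We will compare absolute peak areas, because a co-derivatized isotopic standard would conceal a loss. Any shortfall will prompt us to try extra base or longer heating, followed by post-column infusion to look for ion suppression.

We will begin the standards with quinuclidine immediately and release participant samples when the pooled extract gives comparable areas with both bases.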